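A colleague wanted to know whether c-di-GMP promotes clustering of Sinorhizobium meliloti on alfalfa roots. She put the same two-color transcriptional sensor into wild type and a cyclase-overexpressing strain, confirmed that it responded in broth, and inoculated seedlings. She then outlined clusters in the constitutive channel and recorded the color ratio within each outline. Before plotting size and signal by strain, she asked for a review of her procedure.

These images cannot yet support either plot. The overexpressing strain should make the most reporter, so any side effect could fall hardest on it. If that loosens its clusters, both their size and their ratio describe disturbed bacteria. A broth test cannot exclude this, and redrawing outlines cannot repair it.

She should repeat the inoculation, adding a version of each strain that carries only constitutive GFP, on separate seedlings with matched doses and timing. Most seedlings should go to GFP, and these should supply all reported areas and counts, zeros included.

Next, she should compare cluster area, number and compactness between versions, beginning with the overexpressor. A match in wild type clears only wild type. For matching strains, she can divide responsive by constitutive signal after subtracting each background. For a mismatch, constitutive mCherry can show which construct is responsible. She should then report the level on roots as not reliably measurable and label her broth readings as indirect.

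The evidence for such interference is limited and comes from squid, so her sensor may prove harmless. This comparison will tell her.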